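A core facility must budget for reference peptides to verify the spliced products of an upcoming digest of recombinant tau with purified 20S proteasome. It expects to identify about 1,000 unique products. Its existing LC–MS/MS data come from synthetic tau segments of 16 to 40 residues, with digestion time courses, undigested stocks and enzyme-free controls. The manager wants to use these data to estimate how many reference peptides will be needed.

The estimate follows from how fragments form. One cut releases a fragment carrying an original end, whereas an internal fragment needs two. End fragments are thus more plentiful and probably feed splicing preferentially. This gives two classes of product, which must be counted separately.

Call a product terminal if it includes the substrate's first or last residue in either splice partner, and internal otherwise, flagging ambiguous cases. Among N unique products, let w be the terminal fraction, and let T and I be the spliced fractions of the two classes. The spliced count is then

S = NwT + N(1 − w)I.

A protein has the same two ends as a short segment but far more interior. As w becomes small, S approaches NI, despite the many additional pairings. The budget therefore depends mainly on I.

Take T = 0.5 and I = 0.13 as starting values. If the segments had w = 0.7, their pooled share would be about 39%, suggesting 390 reference peptides. The internal fraction suggests about 130, a third as many.

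Before measuring I, account for another source of junctions. A synthetic chain missing a residue looks spliced once the proteasome cuts around the gap, and those pieces are absent without enzyme. Subtract control products, but also search the stocks for faulty precursors and exclude products sharing their junctions. Confirm key products with independently synthesized substrate, and use a time point near two hours to limit re-entry.

Now calculate w, T and I for each segment and plot them against length. Only w should change much. If I drifts, use the longest segments. Multiply I by 1,000, and resample whole segments to obtain a budget range.

The mechanism is inferred, and the split between classes is unconfirmed for whole proteins, so check with a pilot tau digest before ordering. The forecast counts distinct sequences and says nothing about their amounts.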